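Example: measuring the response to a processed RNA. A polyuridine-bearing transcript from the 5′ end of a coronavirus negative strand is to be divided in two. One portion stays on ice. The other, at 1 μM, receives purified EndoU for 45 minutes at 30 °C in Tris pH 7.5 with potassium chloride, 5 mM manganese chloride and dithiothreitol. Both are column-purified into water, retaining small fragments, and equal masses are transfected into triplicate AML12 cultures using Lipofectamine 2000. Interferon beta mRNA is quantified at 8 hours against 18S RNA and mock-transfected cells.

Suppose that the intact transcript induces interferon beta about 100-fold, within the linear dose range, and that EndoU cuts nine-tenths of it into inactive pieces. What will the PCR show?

The PCR will show roughly 10-fold induction of interferon beta with the EndoU-treated RNA, against about 100-fold with the intact transcript.

The cultures receive equal masses of RNA, and because the column retains small fragments, nine-tenths of the treated dose consists of inactive pieces. Only one-tenth can still stimulate the cells. In the linear range, the response above background falls in proportion, so the 99 units above the mock value of 1 become about 10, for a total near 11-fold. With efficient amplification and steady 18S RNA, the treated samples will cross threshold a little over three cycles later than the intact samples, and about three and a half cycles earlier than mock.

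Only the treated portion meets manganese, so we might wonder whether the metal accounts for some of the drop. Manganese can promote RNA hydrolysis, but to rival the enzyme it would have to break most of the molecules. At pH 7.5 and 30 °C for just 45 minutes, that background cleavage should be minor beside the nine-tenths cut by EndoU. Manganese can also affect cells, notably by sensitising the cGAS–STING pathway, but it would first have to reach them. The column removes nearly all the free salt, and any residue is diluted again in the culture medium. As a rough illustration, even 1% carryover followed by a hundredfold dilution would leave only 0.5 μM. Its expected effect would also be to raise interferon, which could not explain a fall.

The roughly ninefold lower signal therefore reflects EndoU's destruction of the stimulatory RNA, and the remaining response comes from the tenth that escaped cleavage.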